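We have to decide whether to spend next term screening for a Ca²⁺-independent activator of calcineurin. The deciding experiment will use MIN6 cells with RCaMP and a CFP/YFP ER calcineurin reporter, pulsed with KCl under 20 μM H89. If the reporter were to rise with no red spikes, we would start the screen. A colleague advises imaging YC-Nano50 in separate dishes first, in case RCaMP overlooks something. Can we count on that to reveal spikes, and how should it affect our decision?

Yes. In KCl-pulsed MIN6 cells under 20 μM H89, YC-Nano50 shows spikes when RCaMP shows none. The ER calcineurin reporter also rises stepwise under those conditions, so expect the very pattern you chose as your trigger, in cells that are still spiking.

The spikes are likely just too small for RCaMP, though H89 might instead interfere with its signal. YC-Nano50 has both higher affinity and a different design, so you can use it in either case. It will establish that spikes occur in the companion dishes, but don't read their size from the comparison.

Build it into your first session. Transfect the companion dishes with YC-Nano50 and RCaMP together. Omit the calcineurin reporter, because you could not separate two CFP/YFP signals.

Put every dish through one schedule of adding and removing 15 mM KCl. Run each kind of dish with and without H89, applying it before KCl first goes on and renewing it each time you wash. Do some exchanges with buffer alone as well.

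Look at the drug-free companions first, and confirm that both indicators answer the pulses. Then turn to YC-Nano50 in the treated ones. Accept a rise as a spike if it is tied to a pulse, reverses afterward, and is larger than what buffer alone produces.

If neither indicator moves, find out whether YC-Nano50 was already at its ceiling at rest, for example by finishing with ionomycin and Ca²⁺. A saturated sensor means that the run needs repeating, while one with room to rise lets you report no detectable spikes and keep the screen under consideration. If YC-Nano50 spikes while RCaMP lies flat, as you should expect, the experiment gives you no case for Ca²⁺ independence, and you should not commit the term to the screen.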